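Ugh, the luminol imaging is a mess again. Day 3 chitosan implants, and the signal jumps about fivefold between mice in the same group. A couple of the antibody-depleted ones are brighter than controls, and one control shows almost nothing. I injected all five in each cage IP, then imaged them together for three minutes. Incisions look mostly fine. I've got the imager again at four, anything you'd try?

My first bet is injection timing and delivery: the five mice are at different points on the luminol curve, and the dark control may be a missed IP injection.

At four, use fresh luminol sodium salt at 200 mg/kg. Anaesthetise first, then inject subcutaneously, away from the implant, noting each time. Mix groups on the warmed stage, take consecutive three-minute exposures for 25 minutes, and compare each mouse's peak.

If the spread shrinks, it was probably technique. If the same mice stay bright, check whether the light sits over the incision, suggesting wound inflammation, and bleed them to verify depletion. Neutrophils can rebound, and anti-Ly6G masks its epitope, so gate on CD11b, Ly6C and scatter. If imaging stays noisy, measure explant myeloperoxidase activity.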